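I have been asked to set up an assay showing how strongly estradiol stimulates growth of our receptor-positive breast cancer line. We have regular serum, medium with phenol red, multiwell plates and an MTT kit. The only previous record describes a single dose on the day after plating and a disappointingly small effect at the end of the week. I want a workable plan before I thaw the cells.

My first instinct is to blame estrogen in the medium, but roughly 7 pM from 10% serum is little, and phenol red hardly matters. I am more concerned about what the cells add. Their secretions collect over days, encourage growth and dampen the effect of estradiol. I cannot get rid of those by dosing harder, dosing more often or adding volume.

So I need few cells and a complete daily exchange. I will plate 10,000 cells/mL and let them attach overnight. Each day I will mix 5 µL of 1 µM estradiol into 5 mL of warm medium to give 1 nM, and make a solvent control to match. Starting with the seeding medium, I will empty a few wells at a time and refill them immediately, treating controls identically.

Only one laboratory's work backs this, so my pilot will compare exchanged and untouched wells at two densities, on days two and three. I will divide blank-subtracted treated signal by the matching blank-subtracted vehicle signal, confirm by counting, and keep conditions that sustain stimulation below confluence.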